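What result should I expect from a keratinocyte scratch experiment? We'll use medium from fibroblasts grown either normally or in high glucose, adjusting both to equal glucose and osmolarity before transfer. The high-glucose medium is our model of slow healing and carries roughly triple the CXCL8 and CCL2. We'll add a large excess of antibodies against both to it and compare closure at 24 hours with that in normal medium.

Carried-over sugar would be the usual objection, but you are equalising glucose and osmolarity. What concerns me is that a threefold rise is being answered with near-total removal. A factor that does harm when elevated may still do useful work at its ordinary level. When it does, performance climbs as you start to block it and falls again as you finish.

Your normal medium supplies the ordinary level, and your antibody wells will sit far below it. They could close poorly even if the extra chemokines cause the whole defect, and you would wrongly go looking for another culprit. Trophoblast migration seems to work like this, requiring some CXCL8 and CCL2 but slowing with too much. That shape is inferred, and I can't promise that keratinocytes share it, so either rescue or continued slowness is possible.

To get an interpretable result, aim to bring the signal back to normal. Test 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in the scratch assay, extending the series to your planned dose. Try the antibodies separately and as a pair, since the pair may need less of each. Run everything in both media, with isotype matched for total IgG.

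Watch the normal medium. If full blockade leaves its closure unchanged, your original design is reasonable. If closure falls, look for the lowest dose that spares it while lifting the high-glucose group to the level of normal medium with isotype.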